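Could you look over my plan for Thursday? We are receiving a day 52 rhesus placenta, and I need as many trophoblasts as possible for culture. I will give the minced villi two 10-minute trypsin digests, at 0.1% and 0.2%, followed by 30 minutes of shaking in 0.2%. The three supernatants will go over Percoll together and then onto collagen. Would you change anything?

Stopping there could leave most of your trophoblasts in the discarded tissue. Early digests tend to give debris and sparse cells, many positive for both cytokeratin 7 (CK7) and vimentin. Set those aside. Repeat your 30-minute digest five more times at 37 °C, adding serum to 10% to each harvest, and pool rounds 4–8. After Percoll and a day in culture, expect many more cells, roughly nine-tenths CK7-positive and vimentin-negative, with little stroma. The evidence comes from one laboratory, so stain both pools for both markers to confirm.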